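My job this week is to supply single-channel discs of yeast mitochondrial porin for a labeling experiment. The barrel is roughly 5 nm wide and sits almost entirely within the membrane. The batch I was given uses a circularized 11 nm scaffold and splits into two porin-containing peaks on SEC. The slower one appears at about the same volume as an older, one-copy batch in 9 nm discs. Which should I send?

I am tempted by the slower peak, but two barrels need 10 nm and this bilayer offers about 9. The belt cannot grow, so a pair would shed lipid and pull it into a compact oval. That could trail a lipid-rich single-channel disc and even run alongside the older batch, whose smaller scaffold makes it useless as a copy-number marker. My working choice is therefore the faster peak. This ordering is not established for every protein, so I will save both separately and count barrels by cryo-EM before sending either.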